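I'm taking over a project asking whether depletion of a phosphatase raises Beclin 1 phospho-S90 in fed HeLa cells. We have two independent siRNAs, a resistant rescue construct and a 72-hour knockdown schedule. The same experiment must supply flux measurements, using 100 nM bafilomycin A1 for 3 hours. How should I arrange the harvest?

Off-target silencing comes to mind first, but the second siRNA and the rescue will address it. I'm less comfortable that part of the assay acts on the cells before I sample them. Whatever it changes will be built into my starting value. In brain slices, recording pipettes possibly leak nucleotides that quieten synapses before anyone has measured them.

My disturbance would run the other way. If the blocker lifts the control signal, it could obscure the knockdown's effect, and I might dismiss a real regulator.

Bafilomycin isn't confined to acting downstream: this exposure induces S90 phosphorylation despite full feeding, probably via reactive oxygen species, as N-acetylcysteine blocks it. I'll split every transfection into drug and vehicle wells, and use both for LC3-II. I'll compare phospho-S90 over total Beclin 1 only among vehicle wells, including a starved, drug-free control to show what genuine starvation signalling looks like.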